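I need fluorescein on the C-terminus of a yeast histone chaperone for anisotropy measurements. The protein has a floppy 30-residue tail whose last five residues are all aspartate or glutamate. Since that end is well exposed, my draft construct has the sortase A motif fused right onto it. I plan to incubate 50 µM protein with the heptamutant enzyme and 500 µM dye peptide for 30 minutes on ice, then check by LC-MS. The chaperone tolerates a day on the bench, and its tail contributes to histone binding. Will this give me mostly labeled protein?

It probably will not. Acidic residues packed against the front of the motif can slow sortase even on a fully exposed tail, and a short incubation on ice will make matters worse. I would proceed this way.

1. Fix the junction first. The five or so residues preceding the motif are the ones to inspect, and yours are all acidic. Insert one glycine between them and the motif, and also keep the customary glycine that follows it.

2. Allow enough time. Under favorable conditions, expect one glycine to bring labeling near completion in about four hours. A ten-residue glycine-serine spacer can cut that to about half an hour, but your protein is stable and its tail is functional, so the smaller change suits you.

3. Run a small pilot at room temperature. Reasonable starting conditions are 50 µM chaperone and 10 µM heptamutant sortase at pH 6.8 with 50 mM NaCl. Quench an aliquot every 30 minutes for four hours.

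4. Use the fluorescein peptide itself at 500 µM. The times I gave assume 10 mM triglycine, a 200-fold excess. Your tenfold excess may react more slowly or less completely.

5. Deconvolute the intact spectra and calculate conversion as product area divided by the sum of product, substrate and hydrolyzed protein areas. Assign adducts, such as acetonitrile at +41 Da, to their parent species. Stop the full-scale reaction at the time when product stops rising.

6. Purify the conjugate and compare its histone binding with that of the native chaperone. A small insertion may disturb a disordered tail very little, but that does not establish that function survives.

Support for this design comes from very few proteins and conditions, and charge itself has not been proven to be the cause. Let your own time course set the schedule.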